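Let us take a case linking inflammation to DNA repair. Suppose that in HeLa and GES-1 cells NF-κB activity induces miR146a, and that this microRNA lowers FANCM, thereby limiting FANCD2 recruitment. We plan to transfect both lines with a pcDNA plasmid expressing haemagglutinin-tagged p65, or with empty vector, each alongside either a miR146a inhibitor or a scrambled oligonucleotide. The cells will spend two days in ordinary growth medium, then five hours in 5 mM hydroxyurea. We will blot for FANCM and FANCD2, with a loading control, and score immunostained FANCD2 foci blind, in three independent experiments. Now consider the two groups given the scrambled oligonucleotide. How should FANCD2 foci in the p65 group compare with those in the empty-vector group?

We should first ask whether p65 alone can stand in for NF-κB activation, since the factor works as a dimer. It can, because p65 carries its own transactivation domain, forms homodimers and pairs with endogenous p50. Expressed from a strong promoter, it outstrips the IκB that would hold it in the cytoplasm, and a small haemagglutinin tag does not ordinarily interfere.

We can therefore follow the proposed chain. Two days gives time for miR146a to rise and FANCM to fall, and the scrambled oligonucleotide leaves the microRNA free to act. Hydroxyurea then depletes deoxyribonucleotides and stalls replication forks in both groups. In empty-vector cells, FANCM helps bring the Fanconi anaemia core complex to those forks, so FANCD2 is monoubiquitinated and gathers into foci. With less FANCM, the p65 cells will do this less efficiently, although their total FANCD2 need not change.

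In both HeLa and GES-1 cells, we expect fewer FANCD2 foci in the p65 group than in the empty-vector group.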